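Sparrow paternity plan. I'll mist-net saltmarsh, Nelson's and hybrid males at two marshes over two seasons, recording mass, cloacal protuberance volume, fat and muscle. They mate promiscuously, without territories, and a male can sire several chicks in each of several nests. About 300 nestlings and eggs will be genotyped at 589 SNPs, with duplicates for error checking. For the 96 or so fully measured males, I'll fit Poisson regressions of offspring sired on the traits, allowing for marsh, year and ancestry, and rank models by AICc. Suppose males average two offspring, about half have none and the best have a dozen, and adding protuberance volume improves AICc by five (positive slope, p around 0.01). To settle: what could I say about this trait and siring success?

Suppose the protuberance effect later proved spurious, although the duplicate genotypes agreed and marsh, year and ancestry were all accounted for. Misassigned paternity would be an unlikely culprit, since 589 SNPs should identify sampled sires well, and scattered errors would mostly blur an association. The step those checks cannot see is the Poisson assumption that, among comparable males, the variance in offspring equals the mean.

The counts already speak against it. A Poisson distribution with a mean of two gives about 14% zeros and almost never a dozen. Here half the males have none, so the rest average four. That alone forces the variance to at least four, and the tail out to twelve puts it at roughly seven to nine. The biology explains why: chicks come in broods, so one successful mating can yield several, and they are not independent successes. Covariates could absorb some of the excess, but they would have to be remarkably strong to remove it. A residual dispersion of roughly three to four is plausible.

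That is ample to change the answer. An AICc gain of five for one parameter means a deviance reduction of about seven. A dispersion of only about 1.9 would take that below conventional significance. At three to four, standard errors grow by a factor of 1.7 to 2, the scaled deviance reduction falls to around two, and p becomes roughly 0.12 to 0.18. The model ranking advantage essentially disappears, since ordinary AICc relies on the same faulty likelihood.

The result would therefore show a positive estimated slope, without good evidence that protuberance volume predicts siring success. The models should be refitted as negative binomial regressions, or ranked by QAICc, with simulated counts used to check the zeros and upper tail. Most likely the slope will stay positive with an interval spanning zero, leaving the association possible but unestablished.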